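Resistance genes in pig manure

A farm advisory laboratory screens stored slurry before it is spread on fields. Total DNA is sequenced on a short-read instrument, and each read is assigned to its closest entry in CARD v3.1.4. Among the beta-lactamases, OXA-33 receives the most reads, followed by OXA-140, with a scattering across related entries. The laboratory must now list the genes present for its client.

Most analysts would list both leading names, or replace them with the familiar OXA-1. Either choice misleads, because in this release both entries are incomplete duplicates of OXA-4, and reads from that single gene can land on either. Instead, align the reported references with all family members, comparing length and identity, and fold each fragment into the full-length allele that contains it. OXA-4 becomes the candidate even if it attracted hardly any hits. Assemble the slurry reads, and name the allele firmly only if the complete gene separates it from its relatives.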